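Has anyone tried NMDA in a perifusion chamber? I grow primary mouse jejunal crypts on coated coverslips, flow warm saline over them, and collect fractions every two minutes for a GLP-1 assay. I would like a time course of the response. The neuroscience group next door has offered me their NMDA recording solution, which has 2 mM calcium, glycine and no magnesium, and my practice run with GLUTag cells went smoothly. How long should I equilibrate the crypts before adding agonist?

Best answer: Add 1.2 mM MgCl₂ first, then equilibrate until the baseline is steady. Your neighbours omit magnesium because it blocks the channel, but established crypts can come unstuck quickly without it. The likely explanation is that integrins need it and calcium is a poor replacement. Your GLUTag run cannot tell you how crypts will behave.

Under flow, lost crypts could resemble a fading response, while any that land in a collection tube could give a false hormone peak. Spin the fractions before freezing them.

The evidence is only an unquantified observation, so test your own rig. Keep magnesium in the washes, and run spare coverslips at 1.2, 0.6, 0.3 and 0.1 mM for your real duration and flow rate. Count crypts in the same areas at both ends of the run. Check effluent LDH, baseline GLP-1 and a final forskolin/IBMX pulse, and go only as low as still resembles 1.2 mM.

A partial reduction helps. Neuronal estimates at −60 mV put the unblocked share near 7% at 1.2 mM and 22% at 0.3 mM. Most channels remain blocked, however, so a flat trace would not prove the receptors absent.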